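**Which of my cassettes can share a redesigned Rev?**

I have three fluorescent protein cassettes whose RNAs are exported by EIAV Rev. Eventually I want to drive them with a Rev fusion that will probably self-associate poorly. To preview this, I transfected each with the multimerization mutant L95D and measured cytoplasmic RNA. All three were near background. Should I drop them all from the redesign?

**Best answer:** L95D disrupts nuclear localization along with multimerization, so even RNAs that tolerate poor self-association go unexported. Keep your cassettes for now. Retest with an SV40 nuclear localization signal fused to L95D's C-terminus, alongside wild-type and no-Rev controls, and confirm nuclear entry by staining. Rescue is partial, so modest losses are ambiguous. Alternatively, use E109K, which localizes normally but is milder and can miss dependence. Shortlist the cassettes that retain export, judging each separately, because longer transcripts tend to need multimerization more.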